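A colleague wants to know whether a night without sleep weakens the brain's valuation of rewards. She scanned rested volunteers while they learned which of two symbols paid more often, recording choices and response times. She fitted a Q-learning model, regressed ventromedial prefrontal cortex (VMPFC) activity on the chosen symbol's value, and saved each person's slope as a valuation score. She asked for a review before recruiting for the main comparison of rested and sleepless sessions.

The score cannot yet be read as valuation. People feel surer when they choose a more valuable symbol, and VMPFC activity also follows confidence. If sleep loss changed only the confidence signal, her slope could still fall, and she would report impaired valuation.

Accuracy and response times cannot supply the missing measure, so the task needs changing before recruitment. After every choice and before feedback, volunteers should rate the probability that they picked the better symbol, from 50% to 100%.

She should then fit one general linear model per session in which chosen value and confidence both modulate the same cue regressor. Both must be z-scored within participant and run so that their coefficients are comparable. Serial orthogonalisation must be off, or the first modulator receives all the shared variance.

In an independent VMPFC mask, she should test each coefficient against zero, compare them with a paired t-test, and then examine how sleep changes each. The label "valuation score" is justified only if value survives. She should also inspect the predictors' correlation, because heavy overlap would make both scores imprecise.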